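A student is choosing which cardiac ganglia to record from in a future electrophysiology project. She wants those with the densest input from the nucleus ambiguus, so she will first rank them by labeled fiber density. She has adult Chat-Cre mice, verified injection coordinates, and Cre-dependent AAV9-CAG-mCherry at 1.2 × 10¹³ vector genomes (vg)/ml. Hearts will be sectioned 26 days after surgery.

**1. How far should she dilute the virus, and how should she deliver it?**

She should dilute it tenfold in cold sterile PBS, then place 50 nl at each of three points about 300 µm apart along the right nucleus. Dose equals titer × nanoliters × 10⁻⁶, so 150 nl at 1.2 × 10¹² vg/ml supplies 1.8 × 10⁸ vg.

**2. Why not use full strength to fill such long axons?**

Mice given AAV in the ventrolateral medulla can recover normally and then deteriorate suddenly two to three weeks later. She could lose them before day 26 and have no ganglia to rank. The mechanism is unknown, although nearby circuits control breathing, swallowing and blood pressure.

**3. What must she check before trusting her ranking?**

The lower dose rests on limited practical experience, so she needs a 26-day pilot with daily health checks and humane endpoints agreed beforehand. Late decline calls for less virus. She should immunostain for mCherry and PGP9.5 to see fibers within ganglia, and confirm that the dorsal motor nucleus of the vagus, another source of cardiac axons, is unlabeled.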